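Can repetition prove what an inhibitor acts on? Mirin inhibits a DNA-digesting enzyme, so when it restores structures called reversed replication forks, their earlier scarcity is blamed on digestion. But mirin also affects a competing pathway, possibly making more forks reverse. Counting more molecules only measures the combined effect more precisely.

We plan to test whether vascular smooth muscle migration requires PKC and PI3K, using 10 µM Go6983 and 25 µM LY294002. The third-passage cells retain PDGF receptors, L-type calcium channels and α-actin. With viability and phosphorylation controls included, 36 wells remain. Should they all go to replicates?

As with mirin, each claim hangs on a single drug, whose unintended effects will recur in every well. Both compounds reportedly affect L-type channels, the counterpart of the competing pathway. Should migration here depend on calcium entry, replication could lend confidence to two false kinase requirements.

Neither extra replicates nor the existing controls can uncover a shared off-target, so spend the wells on different perturbations. Include wortmannin at up to 1 µM, replenished and monitored by phospho-Akt, an unrelated PKC inhibitor, the PKC activator PMA alone, and the channel blockers nifedipine and diltiazem. If these won't fit, study one kinase. Replicate that design, and treat a hit as probably off-target if the second inhibitor suppresses the kinase but spares migration.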